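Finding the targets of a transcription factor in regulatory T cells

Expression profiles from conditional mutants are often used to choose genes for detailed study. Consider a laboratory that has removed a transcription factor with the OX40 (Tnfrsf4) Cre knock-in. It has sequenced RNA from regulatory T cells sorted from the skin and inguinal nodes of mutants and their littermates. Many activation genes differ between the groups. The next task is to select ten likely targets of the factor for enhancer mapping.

Before ranking genes, establish which cell's mutation changed them. OX40-Cre is widely active in normal epidermis and hair follicles, so these animals must be regarded as lacking the factor in keratinocytes as well as T cells. Altered skin can activate even wild-type T cells. Neither a pure sort nor a littermate control removes that influence, and the list may describe a response to the skin.

1. Pass a single Cre copy through the mother, since recombination is frequent in the male germline, and include a Rosa26 reporter.
2. Look for the reporter in skin sections from healthy carriers. OX40 staining can be negative in recombined skin.
3. Measure deletion of the target allele in sorted keratinocytes and T cells, because alleles vary in sensitivity. If keratinocytes are spared, the existing profiles may serve.
4. Otherwise, make the essential change: give Cre-positive flox/flox marrow to irradiated, congenically marked, Cre-negative hosts. Controls receive Cre-positive marrow with wild-type target alleles. Wait eight to twelve weeks, verify chimerism, and sequence donor-derived regulatory T cells.
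5. Use Rag-deficient hosts if surviving host T cells could hide the effect. To rule out other marrow lineages, transfer purified T cells in large numbers, which limits lymphopenia-driven activation.
6. Put wild-type marrow into mutant and control hosts, and profile the donor cells to reveal changes imposed by the skin.

Select enhancer candidates from genes that follow donor genotype. Set aside those that follow only host genotype.

When genotyping donors, expect ear biopsies to give both deleted and floxed bands, because they contain epidermis and dermis. Test sorted B cells and Cre-negative littermates before concluding that deletion was inherited. This band pattern is inferred, and the epidermal evidence rests on reporter imaging and one floxed gene in one line, so the checks in steps 2 and 3 matter.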